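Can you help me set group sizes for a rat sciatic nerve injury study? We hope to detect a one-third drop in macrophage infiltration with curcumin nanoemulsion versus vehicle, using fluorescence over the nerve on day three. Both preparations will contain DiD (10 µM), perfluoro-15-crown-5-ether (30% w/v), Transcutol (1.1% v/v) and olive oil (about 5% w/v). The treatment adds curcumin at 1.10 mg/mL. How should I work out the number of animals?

Settle the label first, because extra rats cannot correct unequal brightness. Despite distant peaks, this DiD emulsion can be dimmer with curcumin, which could imitate reduced infiltration. DiR stays comparable, though the evidence is scant and cell-free. Prepare same-day duplicates of treatment and vehicle from one dye stock, store them alike, and read them together from neat to 1:16 in water. Their ratio should be 1 within batch variation. Both dyes weaken at 37 °C, so test that separately against refrigerated samples. Choose DiR, verify it, then calculate group sizes from a pilot's variance.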